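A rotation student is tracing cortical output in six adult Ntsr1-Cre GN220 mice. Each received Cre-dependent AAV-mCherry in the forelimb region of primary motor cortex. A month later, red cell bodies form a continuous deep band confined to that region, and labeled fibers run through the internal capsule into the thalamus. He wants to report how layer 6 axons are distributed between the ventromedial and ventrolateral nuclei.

**Question 1. The usual approach is to accept Ntsr1-Cre cells as layer 6 corticothalamic neurons and image the thalamus. What is its flaw?**

It assumes that a line characterized in primary cortex behaves the same way everywhere. That can fail in medial prefrontal cortex, where findings are limited and differ among labs. There, GN220 can label a small set of layer 5a cells that densely innervate the accumbens, while a line listed as GN209 labels predominantly layer 6. Whether the founder accounts for this has not been tested. Anyone tracing from that area should check their own animals by confirming the line, counterstaining the layers and imaging both accumbens and thalamus.

**Question 2. Does that flaw affect this student's experiment?**

It does not, because he injected primary motor cortex and the labeled cell bodies stayed there. This is an area where the conventional description of the line holds, including for GN220. The deep band and the fibers entering the thalamus are just what he should expect. He can interpret the labeling as layer 6 corticothalamic and has no reason to change lines or add retrograde tracing.

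**Question 3. How should he obtain his result?**

He should follow the ordinary procedure:

1. He documents the position and spread of every injection.
2. He immunostains mCherry so that thin axons are visible.
3. He draws the ventromedial and ventrolateral boundaries at equivalent atlas levels in all mice.
4. He collects evenly spaced confocal stacks in both nuclei with identical settings.
5. He traces the axons and calculates density as axon length divided by imaged volume.
6. He takes the ratio of ventromedial to ventrolateral density in each animal, since raw density depends on how many neurons took up the virus.
7. He plots one ratio per mouse and reports the average and spread as the relative layer 6 innervation of the two nuclei.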